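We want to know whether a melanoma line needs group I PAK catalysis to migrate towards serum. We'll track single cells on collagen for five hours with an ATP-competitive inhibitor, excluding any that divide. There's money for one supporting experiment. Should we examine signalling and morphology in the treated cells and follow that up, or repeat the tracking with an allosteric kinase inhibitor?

Slower proliferation often masquerades as poor migration, but following individual, nondividing cells takes care of that. What decides your choice is that both compounds leave the disabled protein available to its partners. When tools all create the same binding-competent, inactive molecule, they share whatever new behaviour it has, and their agreement can't separate that from lost activity.

In fibroblasts, both inhibitor classes induce cortactin rings, as does kinase-dead PAK. The inactive kinase probably builds up as a scaffold that overstimulates PI3K, masking external cues. If your cells do likewise, a second drug would only strengthen an exaggerated claim about catalysis. For melanoma this is a suspicion: reports conflict, and in some cancer lines PAK inhibitors lower phospho-AKT, for unknown reasons.

Take the first option. At your tracking dose and timing, compare inhibitor with vehicle for phospho-AKT relative to total AKT, cell spreading, and rings in 100 or more cells per replicate. Follow up with PI3K co-inhibition even if phospho-AKT falls, because a blot can miss local patches of PI3K's product, PIP3.

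Use vehicle, PAK inhibitor, 10 µM LY294002 and both, added an hour before tracking, with and without the gradient. Confirm that PAK remains blocked and any excess signalling subsides. If LY294002 alone abolishes the gradient response, the test can't answer your question. Otherwise, see whether the combination brings back gradient-induced persistence, as it can in fibroblasts. A defect that remains relative to LY294002 alone would support a need for PAK catalysis, though it wouldn't prove one.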